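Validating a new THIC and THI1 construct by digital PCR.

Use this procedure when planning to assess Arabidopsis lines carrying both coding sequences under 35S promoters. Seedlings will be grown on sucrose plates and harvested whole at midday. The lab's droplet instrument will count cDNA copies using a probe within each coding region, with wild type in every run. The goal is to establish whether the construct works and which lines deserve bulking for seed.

1. Add a transgene-specific assay for each gene, and keep expressing lines whatever their totals. Target a transcribed junction unique to the construct, and verify that wild type is negative. Both totals can remain near wild type in seedlings with over tenfold more free thiamin. Precise droplet counting does not help a probe that detects native and introduced copies alike.

2. Harvest consistently. A serviceable arrangement is to take RNA and metabolites from the same plates, so that they describe the same material.

3. Normalize to reference genes. You can then express totals relative to wild type and transgene signals relative to a weak confirmed overexpressor. Do not divide one relative value by the other to estimate the transgene's share, because their baselines differ.

4. To examine native expression, target an untranslated region present in all splice variants but absent from the construct. Flat totals could mean that the transgenes add little RNA or that native transcripts fall to offset them, with the second explanation favoured. Thiamin pyrophosphate (TPP) represses native THIC through a riboswitch that the transgene lacks. Native THI1 can fall too, by an unidentified route.

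5. Quantify free thiamin, thiamin monophosphate and TPP separately by LC-MS/MS, because an expressed construct can still yield poorly. One usable preparation heats 120 mg of seedlings in extraction solution for 30 minutes at 74°C. Split the extract for 24 hours of incubation, half at 45°C with 10 U of acid phosphatase and half at 4°C with the same volume of water. Check that thiamin in the digested half, which is total B1, matches the three untreated vitamers summed in moles.

6. Record free thiamin and total B1 separately. Free thiamin starts at only about 3% of the pool, so expect at most around triple the total, and no gain where TPP losses cancel it. Bulk the expressing lines with the highest total B1.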